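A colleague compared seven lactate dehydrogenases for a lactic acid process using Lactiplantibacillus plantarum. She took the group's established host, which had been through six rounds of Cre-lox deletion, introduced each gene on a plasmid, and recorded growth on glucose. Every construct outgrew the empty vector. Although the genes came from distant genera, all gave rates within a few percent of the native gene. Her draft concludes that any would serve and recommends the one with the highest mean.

Seven diverse enzymes tie in a strain that has undergone six rounds of Cre, and no wild type appears in the comparison. Repeated recombination can damage a chromosome even when each intended deletion is correct. The shared rate may therefore be the fastest this host can grow, in which case matching the native gene says little and the winner reflects noise.

She should grow the unedited ancestor, the native rescue and the empty-vector strain together under her assay conditions. After fitting log-phase slopes of ln(OD) against time, she should express the rescued rate as a fraction of the ancestral one. A modest deficit could come from the plasmid. A large one calls for a fresh host, made from a healthy parent with only the necessary deletions, using Cas9 or another scarless method.

She should then repeat those controls and all seven candidates. Her present data do not prove a host defect, and extract activities would show whether a persistent tie reflects similar enzymes. The final recommendation also needs lactate yields and by-product measurements.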